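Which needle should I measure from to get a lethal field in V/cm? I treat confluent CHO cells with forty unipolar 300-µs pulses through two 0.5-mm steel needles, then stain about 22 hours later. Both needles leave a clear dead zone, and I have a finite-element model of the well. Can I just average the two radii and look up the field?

Use the anode, but repeat the experiment first. Killing trains with pulses of about 100 µs or more can wrap a narrow cathode in insulating gas. That reroutes current around both needles in ways your model misses, and averaging won't cancel it.

Your wait matters too. Dead cells float off and survivors move in, so the edge can retreat into a stronger field. Since field falls roughly as 1/r, a retreat from 0.5 to 0.4 mm would raise your answer by about a quarter.

Try a 1.2-mm cathode centered 2.2 mm from your existing anode, and model that arrangement at 1 V. Pulse in well-buffered medium and apply propidium 2–4 hours later. Measure from the anode's center to the edge, at right angles to the line joining the needles. Multiply the modeled field there by your voltage.

Not every lab sees the same effects, and those dimensions are only a starting point. Watch the cathode at your highest setting, compare staining times in separate wells, and confirm that another voltage gives the same threshold.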